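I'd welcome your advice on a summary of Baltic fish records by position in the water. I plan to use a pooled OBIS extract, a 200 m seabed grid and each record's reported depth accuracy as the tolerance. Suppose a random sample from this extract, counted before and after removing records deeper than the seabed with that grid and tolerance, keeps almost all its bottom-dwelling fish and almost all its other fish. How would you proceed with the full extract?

On that count, I would apply the filter as ordinary cleaning.

The time to worry is when comparing depths with pixels removes a large part of a dataset. In pooled northern European occurrences, about half of the records with a depth fall beneath the gridded seafloor, even though very few fail a coarse contour check. Results are not the same in every lab, which is why you should check your own records.

The count you describe is exactly that check. It uses the extract, grid and tolerance you will analyse, and it looks at bottom dwellers and other fish separately. With almost nothing lost from either group, the filter is a minor change for you.

Run your contour check, then compare the remaining depths with their pixels using those same settings. Mark the few mismatches and leave them out of the summary, giving the number removed at each step in your methods. Classify the remaining fish as at or above the bottom, and go ahead with your summary.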